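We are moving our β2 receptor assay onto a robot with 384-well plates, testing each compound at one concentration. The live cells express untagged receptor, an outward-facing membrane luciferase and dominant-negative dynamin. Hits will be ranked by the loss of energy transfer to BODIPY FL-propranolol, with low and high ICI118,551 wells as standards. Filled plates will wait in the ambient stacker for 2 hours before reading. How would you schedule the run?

Hold the plates on ice for the 2 hours, and feed them to the reader one at a time. At ambient temperature, low-dose ICI118,551 increases the signal despite the dynamin block, possibly because more receptors reach the surface. At a single concentration, such an increase could mask displacement and make a binder look inactive. Chilling restores normal competition for this standard. Whether your other compounds behave similarly is unknown, so first titrate a few on paired cold and ambient plates, looking for values above tracer alone that vanish in the cold.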